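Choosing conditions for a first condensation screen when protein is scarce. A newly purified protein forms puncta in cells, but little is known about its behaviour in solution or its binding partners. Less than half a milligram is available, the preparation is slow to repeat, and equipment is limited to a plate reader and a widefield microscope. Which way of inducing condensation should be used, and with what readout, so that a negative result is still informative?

Use a PEG titration at near-physiological salt, read by microscopy and backed up by measuring the protein left in solution after spinning. PEG needs no knowledge of partners and pushes most proteins out of solution eventually, so you learn how hard yours must be pushed and whether it forms droplets or aggregates. Turbidity alone cannot distinguish those.

Try 2 and 10 µM protein with 0, 2.5, 5, 10 and 15% PEG 8000 in 25 mM HEPES pH 7.5, 150 mM KCl and 1 mM TCEP. Add crowder-free wells at 50 mM salt, with and without about 50 ng/µl RNA. At 20 µl per well in a sealed, passivated glass-bottom 384-well plate, this uses under 100 µg of a 50 kDa protein. Spin the stock first and add it last.

Image at ten minutes, an hour and overnight, focusing on the bottom and looking for fusion. Then spin the samples and assay the supernatants by Bradford against matched blanks. Include protein-free wells and a known positive, such as polylysine with ATP in low salt.

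Clear wells with the protein still in solution make a meaningful negative over that range, and point towards a missing partner or modification. Try adding labelled protein to cell lysate next. If a solubility tag is attached, cleave it before trusting any negative, and treat droplets seen only at high PEG as weak evidence. Aggregates are inconclusive if the protein purified as a large, stable oligomer, since PEG can clump assemblies whose free subunits would condense. In that case, try dissociating it before adding PEG, keeping just enough urea present to separate the subunits without unfolding them.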